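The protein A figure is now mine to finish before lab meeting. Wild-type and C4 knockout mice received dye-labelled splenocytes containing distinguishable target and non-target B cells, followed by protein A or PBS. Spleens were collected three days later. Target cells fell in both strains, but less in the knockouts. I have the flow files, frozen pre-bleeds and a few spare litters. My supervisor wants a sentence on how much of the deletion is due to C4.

A quick subtraction would credit C4 with the whole difference, when it might directly account for none. Protein A first forms complexes with host IgG, and these knockouts may have grown up with different antibodies. I will assay the pre-bleeds for subclasses too, because identical totals can support anything from full deletion to none.

The deciding experiment is to supply the same IgG to both strains. With few litters, I will run four groups, protein A or PBS in each genotype, all given 1 mg of polyclonal human IgG intraperitoneally from one batch. Monoclonals risk fatal reactions. I will transfer pooled cells 24 hours later, challenge four hours after that, and harvest at 72 hours, confirming serum IgG.

Then I will calculate 1 − (treated target recovery / mean PBS recovery) per genotype and put a confidence interval on the gap. Persistence would favour a direct role. Closure would mean C4 is unnecessary under these conditions, though a modest contribution could be masked. For now, my sentence is that depletion is lower in the knockout strain.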